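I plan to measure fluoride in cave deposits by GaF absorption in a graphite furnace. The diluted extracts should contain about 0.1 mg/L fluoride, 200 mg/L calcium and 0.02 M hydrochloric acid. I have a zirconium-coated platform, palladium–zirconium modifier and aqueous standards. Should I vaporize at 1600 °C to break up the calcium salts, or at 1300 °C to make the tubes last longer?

Best answer: People will warn you about chloride, but it takes around 0.5 M acid to cost a tenth of the signal, and you are far below that.

I would question the assumption that harsher treatment must deliver more. Once a step is doing its job, further energy may chiefly mobilise things that get in the way. Biochemists meet this when they break bacteria with ultrasound to obtain an extract that makes protein. Too much sonication gives a less active extract, possibly because it releases interfering nucleic acids and debris.

In your furnace the energy is heat, and the unwelcome arrival is probably atomized calcium, which can take fluorine from gallium by forming CaF. Whatever the mechanism, expect results about 20% low at 1600 °C. The setting meant to recover extra fluoride would make your deposits look poorer in it.

Choose 1300 °C. With excess gallium and modifiers, that is just hot enough to form GaF efficiently, and your level of calcium is harmless there. Pretreat the modifier and 30 µg gallium at 1100 °C, cool, and inject 6 µL of extract with another 30 µg gallium and 20 µg sodium acetate. Pyrolyze near 500 °C. Since furnaces differ, scan vaporization from 1000 to 1600 °C once, settle just above the peak, and confirm that a standard reads the same with and without 200 mg/L calcium.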